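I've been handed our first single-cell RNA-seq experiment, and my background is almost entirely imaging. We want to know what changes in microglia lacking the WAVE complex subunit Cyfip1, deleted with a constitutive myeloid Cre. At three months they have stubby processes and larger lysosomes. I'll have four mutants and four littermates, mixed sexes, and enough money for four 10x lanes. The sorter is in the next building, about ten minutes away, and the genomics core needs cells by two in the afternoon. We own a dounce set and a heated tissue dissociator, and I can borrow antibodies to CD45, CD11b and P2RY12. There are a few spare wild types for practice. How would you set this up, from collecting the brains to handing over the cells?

I'd dounce cold, hashtag each mouse, and pool one mutant with one same-sex littermate per lane. Skip the heated dissociator, since warm digestion induces activation genes that could mimic your phenotype.

- Rehearse twice on wild types, including the walk, aiming for over 85% viability. Buy hashtag antibodies matching the core's chemistry.
- Start at 7:30 with a helper, alternating genotypes. Perfuse with ice-cold PBS, and fix one hemisphere for imaging validation.
- Dounce the other in cold HBSS, about 15 loose-pestle strokes, and filter at 70 µm.
- Remove myelin in 30% isotonic Percoll (700 g, 20 minutes, 4°C, no brake), then wash.
- Fc block, stain with CD11b, CD45 and hashtags for 25 minutes on ice, wash three times, and add DAPI.
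- By 11:30, sort all live, single CD45+ cells, low through high, using a 100 µm nozzle, and identify microglia afterward from their transcripts. Don't gate on P2RY12, which mutants may lose, or on CD11b. WAVE activates Arp2/3, whose developmental loss can leave the most altered microglia CD11b-low, so that gate could discard them. Cyfip1 loss may not do the same, so record CD11b and check for a second, dimmer population.
- Collect 30,000 per mouse into BSA-coated tubes, pool pairs, spin, and recount. Deliver on ice by 1:30 at about 1,000 cells/µL in PBS with 0.04% BSA, targeting 10,000 recovered per lane.

If rehearsal runs late, use two balanced days. If hashing fails, pool one male and one female of the same genotype per lane, separating them by Xist and Y genes. Either way, analyze by pseudobulk per mouse.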